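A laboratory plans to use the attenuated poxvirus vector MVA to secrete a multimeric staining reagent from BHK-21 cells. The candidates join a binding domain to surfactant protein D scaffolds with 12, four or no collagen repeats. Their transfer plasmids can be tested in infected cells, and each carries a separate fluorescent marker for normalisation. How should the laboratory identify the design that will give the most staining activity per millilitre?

Uneven transfection is the familiar objection to plasmid comparisons, but the marker allows for it.

What remains is that the convenient test and the intended manufacture express the gene from different templates. A score that is the product of quantity and potency keeps its order only so long as relative quantities hold reasonably steady. However carefully it is normalised, a preliminary test cannot establish that they will.

Here the two templates are the plasmid and the MVA genome. A design that falters only in the genome would be overrated, and if it alone were built, the better option would never be seen.

Which design might falter is a matter of experience. In Copenhagen vaccinia, 12-repeat fusions can rank highest by transfection but express poorly as recombinants, where a collagen-free fusion with a linker clearly outperforms them, although cassettes and cells are identical. The reason is unknown. MVA, other binding domains and shorter collagen segments are untested, so the risk calls for a direct check.

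The laboratory should add versions with a flexible linker after the coiled coil, screen the panel, and build two or three active designs together. One should be the best collagen-free candidate, because the collagen variants may fail as a group. It should then infect BHK-21 cells with sequence-verified, titred stocks under matched conditions, titrate each supernatant, and adopt the recombinant that consistently gives a fixed, unsaturated stain at the highest dilution.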